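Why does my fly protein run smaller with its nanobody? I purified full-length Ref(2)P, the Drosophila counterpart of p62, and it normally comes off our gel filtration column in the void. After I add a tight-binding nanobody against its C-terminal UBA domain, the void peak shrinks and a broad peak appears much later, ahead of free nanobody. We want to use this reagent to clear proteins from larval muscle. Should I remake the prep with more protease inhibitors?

Run that late peak on a gel before remaking anything. Your nanobody may be dispersing Ref(2)P oligomers. With human p62, a UBA nanobody can do this even though the polymerizing PB1 domain is intact, and the lost assembly outweighs the added mass. That rests on a single binder, so test it for the fly protein.

Make a PB1 interface mutant corresponding to human K7A/D69A and verify that it assembles poorly. Use its elution position as your marker, because disordered regions make globular standards misleading. Run each protein alone, then titrate nanobody to an excess over subunits, well above the dissociation constant. Collect from the void through free nanobody.

Full-length Ref(2)P reappearing with nanobody at or just before the mutant supports disassembly. Fragments suggest proteolysis, while poor total recovery suggests precipitation. Confirm by counting large particles with negative-stain electron microscopy.

If it does disassemble, your degrader may work only on densely packed cargo, which can cluster the receptor itself. For soluble muscle proteins, look for a binder that leaves the oligomers intact.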